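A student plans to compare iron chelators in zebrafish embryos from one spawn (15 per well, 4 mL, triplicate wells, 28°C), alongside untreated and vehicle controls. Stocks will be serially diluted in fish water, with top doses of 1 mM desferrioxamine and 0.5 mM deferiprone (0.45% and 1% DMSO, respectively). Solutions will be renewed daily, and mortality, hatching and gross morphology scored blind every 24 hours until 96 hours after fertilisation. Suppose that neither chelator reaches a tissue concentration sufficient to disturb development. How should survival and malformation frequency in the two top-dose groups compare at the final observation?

The two top doses carry different amounts of solvent, with 1% DMSO in the deferiprone wells and 0.45% in the desferrioxamine wells. If neither chelator disturbs development, this could separate the groups only if 1% DMSO itself killed or visibly deformed embryos within four days.

That is unlikely. Zebrafish embryos generally tolerate 1% DMSO over this period, and gross defects and deaths usually become evident at roughly 2% and above. Lower concentrations can alter gene expression or swimming behaviour, but neither is being scored here. Daily renewal holds the solvent near its nominal concentration and keeps the water fresh, while the shared spawn, stocking density and temperature give both groups the same background risk. The solvent difference is therefore too small to matter for these endpoints.

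At 96 hours, the two top-dose groups should have similarly high survival and similarly low malformation frequencies, matching the untreated and vehicle controls. For a healthy spawn, rough expectations are 90% survival or better, with most larvae hatched and only a few percent showing spontaneous defects such as oedema or a curved body axis. With 45 embryos per group, each accounts for about two percentage points, so a gap of two or three embryos in either direction would be ordinary chance variation.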